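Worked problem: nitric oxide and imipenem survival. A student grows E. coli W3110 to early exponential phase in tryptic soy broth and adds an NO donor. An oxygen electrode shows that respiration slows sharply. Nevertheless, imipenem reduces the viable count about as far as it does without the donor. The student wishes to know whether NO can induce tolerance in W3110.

Slower respiration does not establish that the membrane has lost its energy. In rich media, fermentation or alternative electron acceptors may maintain the proton motive force on which killing appears to depend. The deciding experiment changes the medium while holding the dose constant.

1. Prepare exponential cultures in broth and in minimal salts containing 0.4% glucose, equally dense and equally aerated.
2. Give each no addition, donor, imipenem or both. Include roughly 50 µM CCCP, alone and with imipenem, as the positive control. Confirm that only the antibiotic kills.
3. Calculate S = final CFU / initial CFU, then protection = log10(S for both / S for imipenem).
4. After 15 minutes of NO, measure 1 µM DiSC3(5) fluorescence in buffer with amino acids for broth cells or glucose for minimal cells. Compare the rise with untreated and depolarized references, since a partial shift may confer little protection.

Stronger depolarization and protection in minimal medium indicate medium-dependent tolerance. Killing that persists through strong, sustained depolarization argues against the mechanism. Support for this explanation is limited, so replicate the comparison and monitor growth.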